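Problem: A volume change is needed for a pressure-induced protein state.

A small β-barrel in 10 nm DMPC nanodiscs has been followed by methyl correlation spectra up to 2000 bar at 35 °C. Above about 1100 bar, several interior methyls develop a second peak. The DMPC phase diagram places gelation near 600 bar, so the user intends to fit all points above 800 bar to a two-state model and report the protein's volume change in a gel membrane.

Locate gelation in the protein-containing sample before fitting anything. One small embedded protein can postpone it by about 600–650 bar, the equivalent of lowering the melting temperature by roughly 10 °C. The proposed fitting window probably straddles the lipid transition, so the fitted volume could include lipid ordering as well as the protein's own change.

1. Estimate the midpoint from P ≈ s(T − Tm) + ΔP. With a slope s of 60 bar/°C, a protein-free melting temperature Tm of 25 °C and an offset ΔP of 600–650 bar, expect 1200–1250 bar.

2. Check that the midpoint lies near the middle of your range. A 2000 bar series is adequate here. A 1000 bar cell would require working near 25 °C.

3. Collect one-dimensional proton spectra of loaded and empty discs about every 100 bar, allowing 15 minutes per step. Find each sigmoidal inflection in acyl-chain intensity. Their separation is your offset. Cool the sample if signals stay strong without an inflection, and warm it if they start weak.

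4. Confirm that warming raises the inflection pressure and that a low-melting unsaturated analog removes it. A smooth decline is insufficient evidence.

5. Assign phases from the loaded curve. Above its transition, describe gelled outer lipids around a probably fluid-like layer. The idea that two inner shells stay disordered comes from scaffold-free simulations, since NMR averages over all lipids.

6. Overlay the methyl data. Check whether intensity lost from each original peak appears in its partner before invoking relaxation, and look for broadening of lipid-facing methyls.

If the second state grows in step with gelation, report any fitted volume as an apparent value for the coupled protein and lipid change.

The starting numbers rest on one protein, lipid and disc size, and should not be extended beyond 25–35 °C. Your offset could differ even in sign, so let step 3 decide.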